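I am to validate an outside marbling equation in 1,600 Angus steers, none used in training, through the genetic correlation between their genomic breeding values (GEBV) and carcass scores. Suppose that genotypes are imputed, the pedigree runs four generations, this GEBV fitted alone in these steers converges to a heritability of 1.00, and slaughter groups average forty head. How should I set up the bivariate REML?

Overlap with training would flatter the equation, but there is none. My inclination is to fix the GEBV's residual at zero, which means imposing a value, and a wrong imposed value gets paid for elsewhere in a fit. Crystallographers who impose the wrong pose on an enzyme's product can mistake the leftover density for a reaction intermediate.

Here, imputation or pedigree noise would be counted as genetic variance and should lower the correlation. That requires GEBV variation that the pedigree can't explain, however, and a heritability of 1.00 says that the residual goes to zero even when free.

So I'll fix it near zero, drop the residual covariance, fit slaughter group for marbling, and report the genetic correlation with its standard error.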